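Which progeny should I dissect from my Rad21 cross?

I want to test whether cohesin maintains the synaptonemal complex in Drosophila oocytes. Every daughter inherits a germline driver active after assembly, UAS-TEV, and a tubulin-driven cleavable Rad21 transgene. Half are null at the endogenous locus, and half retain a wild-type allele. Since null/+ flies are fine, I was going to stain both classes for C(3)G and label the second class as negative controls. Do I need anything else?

You need daughters in which no Rad21 gets cut. A null/+ fly builds with protein that stays whole, whereas your second class installs cleavable subunits and then loses them. Expect an intermediate phenotype, which could mask roughly half the effect if used as the baseline.

1. Redo the cross with UAS-TEV heterozygous in the parent. Match each Rad21 genotype to its protease-free sisters, and count your second class as partial loss.
2. Include TEV with only wild-type Rad21 for toxicity, and uninduced null/+ for dosage. Both should match the protease-free flies.
3. Confirm normal assembly, then stage chambers by equatorial size. Record when C(3)G turns nucleoplasmic, leaving only chromatin dots.
4. Score around 30 ovarioles per genotype and apply Mann-Whitney tests, since shifts may be smaller than one stage.
5. Repeat with another cleavage position and with deGradFP. A heterozygous defect that recurs after degradation is unlikely to come from poisonous fragments.

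Experience elsewhere is mixed, so check how far your second class actually departs from its uncut sisters.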